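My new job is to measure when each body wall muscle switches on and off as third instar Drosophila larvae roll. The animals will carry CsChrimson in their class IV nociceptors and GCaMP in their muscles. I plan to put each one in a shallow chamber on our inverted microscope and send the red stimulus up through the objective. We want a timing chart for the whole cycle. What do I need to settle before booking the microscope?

A chart made in a hurry could have good onsets and almost no real offsets, because a muscle turning out of view has not necessarily switched off. In second instars with nociceptor ChR2, lit from below at 488 nm in a water-filled agarose well, roughly four rolls in five show the facing muscles contracting into the C-bend. Clockwise and counterclockwise rolls are still about even, so counting directions would give me no warning. I can't assume that my stage, opsin and chamber behave the same way, so I need to look.

First, I'll score about 20 rolls by whether the visible muscles contract or relax. If the phases are balanced, the setup stays. Onset order will come from contracting views, where I should see identifiable muscles brighten and shorten in a repeatable sequence.

If relaxing views are scarce, I'll try the stimulus from above. A reversed skew would mean that I can choose the phase by placing the light, while an unchanged one would leave the cause unresolved. Blue imaging light can excite the opsin from below too, and I may not be able to dim it enough.

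If I'm still short, I'll record more. Six rolls per relaxing view is an untried planning figure, and I should allow many more larvae than rolls.

If that costs too much, I'll try activating the downstream Goro neurons, remembering that some rolling pathways bypass them. I'll count another 20 rolls and change triggers only if the relaxing share goes up.

Is any of this sure to work? No. Moving the light is unproven, and although Goro activation gives both orientations, it may give no more relaxation. Extra recording doesn't depend on knowing the cause, but my budget could be off.

I'll book the pilot now and commit the remaining sessions to whichever arrangement supplies enough relaxing views.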